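Whatever I attach to a molecule can create contacts or prevent them. That connects today's two readings.

Parkin normally needs its enzymatic activity to pile up on damaged mitochondria. With a tag that pairs up, an inactive mutant accumulates anyway, probably by docking in groups, and catalysis looks irrelevant.

Conversely, a FLAG tag on a peptide can keep the enzyme ProcM from closing it into a ring, possibly because of its charge. A competent enzyme looks useless until the tag is exchanged.

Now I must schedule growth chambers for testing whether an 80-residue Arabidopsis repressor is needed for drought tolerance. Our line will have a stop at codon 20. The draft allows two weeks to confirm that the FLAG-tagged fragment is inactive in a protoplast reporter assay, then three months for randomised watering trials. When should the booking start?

That date hangs on a fusion that the plants won't make. As with ProcM's substrate, FLAG would be a large, charged share of a short peptide, so I suspect lost function more than a Parkin-like gain. I could spend three months on plants that still repress, and call the gene dispensable.

Fragments this short can apparently remain fully active yet fail once tagged, though I know of that for just one protein. Another tag wouldn't settle it. I'll compare the exact untagged allele with wild type, empty vector and a construct lacking all in-frame starts. I'll also begin a deletion line, and book the chambers for when its seed is ready.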